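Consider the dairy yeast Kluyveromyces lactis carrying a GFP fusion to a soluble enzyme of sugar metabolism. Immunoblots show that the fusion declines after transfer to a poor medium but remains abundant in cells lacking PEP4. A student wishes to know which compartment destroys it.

A protease can be required for a protein's loss without ever touching it. Removing Pep4 might alter the nutrient signals that trigger destruction, although this explanation remains untested. The student should therefore locate the rescued fusion against a vacuolar stain, look for luminal fluorescence and free GFP near 27 kDa in cells with Pep4, and compare band mobility with and without phosphatase. Vacuolar accumulation together with Pep4-dependent GFP release supports vacuolar degradation. Cytoplasmic accumulation leaves the compartment unknown, and reduced phosphorylation suggests that the trigger itself has changed.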